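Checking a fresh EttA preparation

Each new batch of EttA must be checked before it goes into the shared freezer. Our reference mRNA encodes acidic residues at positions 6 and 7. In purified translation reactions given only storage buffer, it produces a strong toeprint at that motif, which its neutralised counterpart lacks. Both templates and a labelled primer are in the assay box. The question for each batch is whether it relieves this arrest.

Some acidic motifs leave no toeprint without EttA, probably because the ribosomes fall off, and locating those calls for capture with ATPase-deficient EttA-EQ2. Our reference already gives a motif-specific band in buffer. Its ribosomes stay put, so the ordinary comparison is sufficient.

1. Translate both templates with storage buffer or 5 µM new EttA. The neutralised template shows which bands are unrelated to the motif.
2. Run the reference with a trusted batch too, so that a failed assay is not blamed on the new protein.
3. Include a retapamulin reaction for each template to mark initiation, and a ribosome-free reaction to reveal stops caused by the RNA itself.
4. Extend the primer and resolve the products beside sequencing ladders. Count about 15–16 nucleotides upstream to the P site to confirm that you are scoring the right band.
5. Pass the batch if it clears the stall about as well as the trusted one. Check that the full-length signal is comparable, because underloading also weakens a band.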